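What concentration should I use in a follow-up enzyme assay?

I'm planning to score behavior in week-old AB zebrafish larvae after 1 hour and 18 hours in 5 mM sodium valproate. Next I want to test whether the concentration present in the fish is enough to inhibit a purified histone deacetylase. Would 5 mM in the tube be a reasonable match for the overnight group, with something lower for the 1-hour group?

That would overshoot badly and put the groups in the wrong order. For AB larvae of that age in 5 mM valproate, the whole-body concentration is a few percent of the bath after an hour. Overnight it sinks by some two-thirds, to below 1%.

Get your own numbers, because labs don't all agree. At both scoring times, thoroughly wash three pools of six same-age larvae and run liquid chromatography–tandem mass spectrometry, calibrated in larval extract. Whole-body averages only approximate what an enzyme encounters, so use a dilution series that brackets both measured values.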